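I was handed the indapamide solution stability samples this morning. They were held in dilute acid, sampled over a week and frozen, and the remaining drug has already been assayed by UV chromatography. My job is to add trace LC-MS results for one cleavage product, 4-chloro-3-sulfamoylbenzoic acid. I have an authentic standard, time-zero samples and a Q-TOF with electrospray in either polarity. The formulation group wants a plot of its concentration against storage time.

A rushed result could show no product at all, simply because I had borrowed settings meant for the other half of the drug. That half, 2-methylindolin-1-amine, is readily oxidised and can turn up in positive mode mainly at 147.0917, two hydrogens short of its protonated molecule. If it were my analyte, I would follow that ion and use retention time to tell it from the aminoindole.

But I have been asked for the benzoic acid. It contains none of the aminoindoline portion and has no comparable way to shed hydrogen. Subtracting 2.01565 would only put my window in the wrong place. I will treat it like any other carboxylic acid and measure [M−H]⁻ in negative mode.

1. I will run freshly prepared standard in full scan, keeping the collision energy low, to verify m/z 233.9633 and find where it elutes.

2. I will set the extraction width to ±0.003 Da and revise it if the day's mass accuracy requires. The chlorine isotope peak near 235.960, at roughly a third of the height, will provide support.

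3. I will make sure the acid separates from indapamide, so that the abundant parent cannot suppress it or contribute interfering fragments.

4. I will calibrate in the same diluted medium as the samples. A spiked time-zero aliquot will tell me about recovery, and low standards will establish the quantification limit.

5. I will thaw and dilute every sample alike and keep the vials cold to limit further hydrolysis. Blanks and repeat standards will be spread through the sequence.

6. I will integrate only peaks matching the standard in mass and retention time, correct for dilution and plot concentration against time.

7. I will compare the acid formed with the indapamide lost on a molar basis. A shortfall could reflect other degradation routes, so I will report it alongside the plot.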